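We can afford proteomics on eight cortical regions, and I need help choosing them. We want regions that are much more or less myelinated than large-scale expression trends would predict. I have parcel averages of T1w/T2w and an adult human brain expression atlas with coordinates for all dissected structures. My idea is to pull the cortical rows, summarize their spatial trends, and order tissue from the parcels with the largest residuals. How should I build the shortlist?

Pull the cortical rows only after estimating the trends. Your residuals depend on those trends, and a poorly recovered gradient can make an ordinary parcel look exceptional. Expression varies modestly within cortex, whereas contrasts with brainstem, cerebellum, and subcortex can reveal axes that also run through it.

Adjust for donor with all structures pooled. On that complete table, fit partial least squares from centered expression to standardized (|x|, y, z), letting cross-validation choose the number of components, probably three. Then interpolate the cortical samples' expression scores onto the surface and average them in your imaging parcels.

Fit T1w/T2w = b₀ + b₁T₁ + b₂T₂ + b₃T₃ + error, where each T is a component score. Check the model against spun maps and plain coordinates, then rank parcels by absolute residual. Favor eight that remain extreme as each donor is left out.

Before ordering, rebuild the ranking from a cortex-only fit and bootstrap the R² gap. The benefit of including other structures has narrow support so far, and this shows whether it holds for you.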